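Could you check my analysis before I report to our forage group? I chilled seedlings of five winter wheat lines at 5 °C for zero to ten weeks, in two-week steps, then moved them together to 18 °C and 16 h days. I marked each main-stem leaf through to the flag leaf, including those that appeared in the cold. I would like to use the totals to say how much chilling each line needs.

Your leaf totals are suitable for this. They would be a doubtful guide in timothy, where cold can bring heading forward by weeks, or be essential for it, with little change in leaf number. That grass has to be classified by heading and tiller type at a stated daylength. Your plants are winter wheat, in which an earlier switch to flowering leaves the main stem with fewer leaves, so the standard analysis applies.

1. Calculate the mean final leaf number and its standard error for each line at each chilling duration. Keep the leaves that emerged in the cold in the total.
2. Plot those means against weeks of chilling.
3. Take saturation as the shortest duration beyond which more cold gives no further reduction. Your spacing resolves this to about two weeks.
4. Express the size of the response as the unchilled mean minus the plateau mean.

If a curve is still falling at ten weeks, report that saturation was not demonstrated. Give the temperatures and photoperiod alongside your estimates.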